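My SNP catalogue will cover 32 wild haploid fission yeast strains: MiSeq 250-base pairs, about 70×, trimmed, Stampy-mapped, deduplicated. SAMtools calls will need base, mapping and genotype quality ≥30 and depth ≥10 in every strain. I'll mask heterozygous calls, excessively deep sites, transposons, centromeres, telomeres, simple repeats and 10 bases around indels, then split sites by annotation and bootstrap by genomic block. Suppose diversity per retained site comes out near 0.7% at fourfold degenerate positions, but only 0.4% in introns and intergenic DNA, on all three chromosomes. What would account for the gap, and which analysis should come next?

Your gap amounts to three differences per kilobase between a typical pair of strains, so any artefact has to be that large. False SNPs are very unlikely to get there with haploid genomes, 70× coverage and your filters. Residual mismapping should also be commoner in repetitive noncoding DNA, where false calls would narrow the gap.

Losing real variants works in the right direction, since noncoding DNA has more indels and masking removes some variable sequence. However, you would have to lose over 40% of its diversity per retained site. Long reads mapped with Stampy easily tolerate divergence below 1%, and masked positions leave both numerator and denominator. Introns are also mostly short enough for reads to be anchored in the neighbouring exons, yet they show the same deficit. I would expect only a modest bias.

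A lower mutation rate in noncoding DNA is another possibility, but fourfold sites would need to mutate about 1.75 times as fast. They are themselves fairly AT-rich in fission yeast, and introns share their exons' transcription and local genealogy, so composition and regional effects are unlikely to supply that much.

The likeliest explanation is purifying selection on noncoding sequence. In this compact genome, splice signals occupy a sizeable share of each short intron, and intergenic DNA is crowded with promoters, terminators, UTRs and noncoding RNAs. Taking fourfold sites as the baseline, selection has removed roughly 40% of noncoding diversity, perhaps more given that codon usage also constrains those sites. I would next compare allele frequency spectra between classes, using folded spectra or Tajima's D with your block bootstrap, so that fourfold sites control for shared population history. An excess of rare noncoding variants would support weak purifying selection, although strongly deleterious mutations can lower diversity with little skew. Then locate the constraint by separating splice sites, branch points, intron interiors, UTRs and promoters.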